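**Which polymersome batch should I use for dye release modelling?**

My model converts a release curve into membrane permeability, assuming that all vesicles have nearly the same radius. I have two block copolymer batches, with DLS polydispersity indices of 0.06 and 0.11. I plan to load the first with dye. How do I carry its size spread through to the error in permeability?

**Best answer:** You don't have a size spread to propagate yet. DLS overweights big particles and cannot recognize morphology, so 0.06 doesn't establish a narrow batch, √0.06 isn't a trustworthy width, and your other batch might be tighter. Image both by transmission electron microscopy to catch non-vesicles. Then fit their small-angle X-ray scattering curves with a vesicle model and choose the pure batch with the smaller σR/R (radius standard deviation over mean). Average your predicted release over that fitted distribution, weighting by enclosed volume, and see how far the fitted permeability shifts.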